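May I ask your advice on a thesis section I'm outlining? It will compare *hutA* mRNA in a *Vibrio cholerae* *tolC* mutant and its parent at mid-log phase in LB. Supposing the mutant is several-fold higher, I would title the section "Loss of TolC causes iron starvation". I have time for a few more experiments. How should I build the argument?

That title needs more than *hutA*. In LB, cells lacking all six RND pumps raise *hutA* through CpxR without clearly changing other Fur targets. Those pumps use TolC, so your mutant may well do the same.

Measure *irgA*, *tonB1* and *vibF* too, with a dipyridyl positive control. Test anything elevated in parent, mutant and a *cpxR* deletion of each. Skip iron rescue, which also shuts off Cpx in the pump mutant. If several targets rise, pursue iron limitation. If only *hutA* rises and needs *cpxR*, title the section "Cpx-dependent *hutA* expression".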